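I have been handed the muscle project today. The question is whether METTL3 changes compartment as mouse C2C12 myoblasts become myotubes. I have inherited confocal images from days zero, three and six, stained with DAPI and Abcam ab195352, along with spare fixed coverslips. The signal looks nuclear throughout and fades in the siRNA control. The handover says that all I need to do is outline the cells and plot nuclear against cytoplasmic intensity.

Before drawing outlines, I need to know whether this stain could have shown cytoplasmic protein. Probably it could not. In immunofluorescence, ab195352 largely misses that pool, although it detects it on denaturing blots. The siRNA control only tells me that the visible signal is METTL3. My plot could therefore stay flat through a real shift.

I will stain the spare coverslips with Proteintech 15073-1-AP, after finding the dilution that best separates control from depleted cells in both compartments. The evidence for this antibody difference comes from one laboratory, so I must check it in mouse muscle cells myself.

That means growing a parallel time course for fractionation and blotting, with purity markers. If I can express tagged METTL3 in depleted cells, I will also check that the antibody follows the tag into the cytoplasm under my fixation conditions.

Once it detects a confirmed cytoplasmic pool, I will divide background-subtracted nuclear means by background-subtracted cytoplasmic means and plot each compartment too. The images and blots should agree in direction. I will keep the inherited images for nuclear intensity only.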